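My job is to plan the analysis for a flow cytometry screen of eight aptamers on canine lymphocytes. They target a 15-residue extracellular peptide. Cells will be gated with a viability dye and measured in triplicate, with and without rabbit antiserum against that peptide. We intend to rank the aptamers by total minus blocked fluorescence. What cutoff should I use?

Dead cells soak up DNA, but the viability gate deals with that. What bothers me is defining specific signal as whatever a competitor removes. Any correct binding beyond that competitor's reach gets subtracted as background. If our antibodies crowd onto one end of the peptide, an aptamer at the other end could score zero, and no cutoff would rescue it.

In tissue staining, a polyclonal antiserum can leave part of a 14-residue peptide available, so persistent signal needn't be off-target. On these cells it's only a suspicion, which I'll check before ranking.

I'll put the antibodies on protein A beads, with and without 3 µM peptide, wash, and offer each aptamer at 1 µM. After further washes, real-time PCR should show peptide-dependent recovery for any that bind alongside antibody. I'll also stain cells with 250 nM aptamer plus a 50-fold excess of soluble target. Provided that leaves an unrelated aptamer's signal intact, I'll base the ranking on this competition.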